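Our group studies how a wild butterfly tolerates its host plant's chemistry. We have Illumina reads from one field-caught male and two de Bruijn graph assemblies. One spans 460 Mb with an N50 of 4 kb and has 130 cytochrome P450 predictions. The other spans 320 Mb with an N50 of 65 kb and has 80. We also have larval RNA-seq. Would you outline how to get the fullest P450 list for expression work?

Taking the longer list risks treating alleles as genes. At around 1% heterozygosity or above, a shattered assembly can be half again too large and still omit sequence.

1. Obtain haploid size and heterozygosity from the reads' k-mer histogram.
2. Try several assembler settings, including consecutive values, because failure can be sudden. Total each result at 200 bp and 1 kb cutoffs, and distrust sharp shrinkage. Filtering repairs nothing.
3. Most importantly, realign the reads, drop duplicates, call variants, and divide SNP count by length. Surplus length with too few SNPs means reads are finding separate allelic contigs. Favour a contiguous build agreeing with step 1.
4. Match P450 regions to that build at 98% identity, counting each reference base once, and loosen to about 80% to seek collapsed paralogs. Extra length with reduced depth and heterozygosity suggests expansion, and the converse suggests collapse. Reduced depth with raised heterozygosity may mean both, so examine repeats.
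5. Check predictions for RNA-seq or protein support.

Even a correct total length can hide offsetting local errors. The evidence for these magnitudes is narrow, so let your own reruns show which settings fail.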